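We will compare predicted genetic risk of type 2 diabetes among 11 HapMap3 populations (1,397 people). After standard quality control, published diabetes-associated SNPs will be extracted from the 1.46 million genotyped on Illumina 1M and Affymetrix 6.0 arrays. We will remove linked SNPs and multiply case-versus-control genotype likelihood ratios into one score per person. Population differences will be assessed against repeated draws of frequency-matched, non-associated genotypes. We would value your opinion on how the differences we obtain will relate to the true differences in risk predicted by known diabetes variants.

The target here is the risk predicted by known variants, so the question is how well the genotyped SNPs represent that list. Arrays carry a preselected subset, and omissions could distort the comparison if they held much of the total weight and differed among populations in a contrary direction.

That is unlikely to dominate here. The strongest established common diabetes associations, including TCF7L2, were largely found or confirmed with arrays like these, and the two platforms together cover common variation densely. Many absent SNPs are linked to ones that are present and would have been pruned anyway. The remainder mostly have small effects or low frequencies and individually move population means little. All 11 populations are also scored at the same directly genotyped sites.

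The differences obtained should therefore be a reasonable approximation of those predicted by the known variants, with the same broad direction and ordering of well-separated groups. Exact magnitudes may shift, and closely scoring populations may swap places, but the main pattern in predicted risk should hold.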